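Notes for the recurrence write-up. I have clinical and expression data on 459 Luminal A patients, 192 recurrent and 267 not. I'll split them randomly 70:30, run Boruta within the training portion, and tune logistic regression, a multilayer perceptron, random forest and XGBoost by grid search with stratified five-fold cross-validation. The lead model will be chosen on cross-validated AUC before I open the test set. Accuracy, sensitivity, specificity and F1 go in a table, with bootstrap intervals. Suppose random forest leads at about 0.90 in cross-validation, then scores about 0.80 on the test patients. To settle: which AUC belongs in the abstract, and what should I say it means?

The choice depends on what each step did to the patients behind each number. Boruta removes uninformative features, but when run on the whole training portion it also uses the outcomes of patients who later serve as validation folds. Grid search and choosing among four models then favour whatever happened to suit those folds. With many expression features and about 321 training patients, this could plausibly account for much of a 0.10 gap. None of those steps touched the test patients, so their score does not share that optimism.

The class imbalance could nudge the classifiers towards predicting no recurrence, but 42% against 58% is mild, and you would have about 134 recurrent patients to train on. It may affect sensitivity and F1 at a particular threshold. AUC depends on ranking, so imbalance neither explains the drop nor calls for resampling.

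The split protects the evaluation but also leaves it fairly small, at about 138 patients, of whom roughly 58 will have recurred. That gives a rough standard error of 0.04 and a 95% interval of about 0.72 to 0.88. Sampling noise may therefore contribute to the gap, but it leaves performance well above chance and gives no reason to prefer the cross-validated figure.

Put the test AUC of 0.80 in the abstract, with its bootstrap interval. You could write, "A random forest selected by cross-validation discriminated recurrent from nonrecurrent patients with an AUC of 0.80 in a held-out internal test set." This means that a randomly chosen recurrent patient receives a higher score than a randomly chosen nonrecurrent patient about 80% of the time, among new patients from the same source population. Report 0.90 in the main text as the model selection score, and note that performance in an external cohort remains to be established.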